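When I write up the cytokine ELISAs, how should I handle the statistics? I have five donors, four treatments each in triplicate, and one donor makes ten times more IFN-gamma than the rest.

Analyse log-transformed concentrations with donor as the unit of replication, so n is five, and keep the high donor. Tenfold differences in IFN-gamma between people are common, and a paired analysis on the log scale compares fold changes within each donor.

1. Check that the high donor's readings fall within the standard curve, and rerun them at a greater dilution if not. Exclude data only for a documented technical failure.

2. Average each triplicate after correcting for dilution, giving 20 values per cytokine, then take logs. For occasional values below the quantification limit, substitute half the limit and say so. If a condition is mostly undetectable, report it descriptively.

3. Run a repeated-measures one-way ANOVA with the Geisser-Greenhouse correction. If values are missing, use a mixed model with donor as a random effect.

4. Use Dunnett's test to compare treatments with the control, or Tukey's if every pair matters.

5. Back-transform the differences and report geometric mean fold changes with 95% confidence intervals and adjusted p values.

6. Plot every donor on a log axis, joining their points across treatments. Check whether effect sizes hold without the high donor, and mention it if they don't.

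Avoid the Wilcoxon signed-rank test here, since with five pairs its smallest possible two-sided p value is 0.0625. Also avoid running the ANOVA on data normalised to 100%, which leaves the control with no variance.

Your methods could read: "Technical triplicates were averaged, and log-transformed concentrations from five donors were compared by repeated-measures ANOVA with Geisser-Greenhouse correction and Dunnett's test."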